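Seventy-five percent is the frequency above which geneticists often drop variants when estimating adaptive evolution. But without recombination, mildly harmful mutations ride to high frequency alongside beneficial ones. The cutoff removes the evidence of those passengers, and adaptation is overstated.

Now consider mouse intestine cultured overnight. Its villi, the tiny projections of the lining, fall into the medium, and they can carry the whole detectable response to a stimulus. Analyse only the remaining tissue and you see nothing.

One loss is statistical and the other physical, but each time the excluded part differs from the rest in exactly the respect being studied.

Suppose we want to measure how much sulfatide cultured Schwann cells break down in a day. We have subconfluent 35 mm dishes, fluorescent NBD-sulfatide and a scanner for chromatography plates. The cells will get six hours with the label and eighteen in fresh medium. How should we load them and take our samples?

Scraping up the cells would be like lifting out the intestine, and pouring off the medium would be our cutoff. Could that exclude anything distinctive? Human fibroblasts are known to export most of their labelled breakdown products. Schwann cells may too, in which case we, unlike the geneticists, would get an underestimate.

For loading, treat this anionic lipid like DNA. Dissolve 5 nmol per dish in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add it to the culture. That triples or quadruples uptake over albumin in an astrocytoma line, so pilot both carriers here. Wash after loading, save the eighteen-hour medium, and extract it on C18. Chromatograph it beside the cell extract to see how much product has left.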